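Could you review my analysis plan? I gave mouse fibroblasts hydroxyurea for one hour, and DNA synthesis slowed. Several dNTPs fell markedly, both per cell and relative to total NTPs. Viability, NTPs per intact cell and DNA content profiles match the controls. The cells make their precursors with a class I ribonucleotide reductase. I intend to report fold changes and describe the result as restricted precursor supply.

Go ahead and report restricted supply. Your fibroblasts depend on a class I reductase, which hydroxyurea inhibits, so depletion is the expected outcome.

Unused dNTPs tend to accumulate when a drug slows replication while leaving the reductase working, as hydroxyurea can in organisms with a class II enzyme. In that setting, an apparent shortage may come from dead cells losing nucleotides or from rising NTPs pulling ratios down. Your enzyme is the drug's direct target, and your viability and NTP measurements show neither distortion.

For each dNTP, divide the treated amount per intact cell by the untreated amount. Show all four, with absolute values and variation between replicates. Since summed NTPs track cell number here, normalizing to them is equally valid. Include the DNA profiles to show that the populations are comparable.

The response of individual dNTPs differs from one laboratory to another, so check that your pattern repeats across cultures. You do not need all four to fall equally to keep your interpretation.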